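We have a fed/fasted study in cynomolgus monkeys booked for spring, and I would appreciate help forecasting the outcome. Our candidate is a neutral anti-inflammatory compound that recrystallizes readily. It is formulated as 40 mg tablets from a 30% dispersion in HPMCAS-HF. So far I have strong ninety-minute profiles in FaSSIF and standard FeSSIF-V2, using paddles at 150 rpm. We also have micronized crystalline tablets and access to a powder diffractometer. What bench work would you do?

Release from HPMCAS-HF can change drastically within half a pH unit. Your fed medium sits at 5.8, but reported intestinal values in fed cynomolgus monkeys extend from about 6 down to 5. At the bottom of that range the polymer scarcely dissolves, and your compound could crystallize before it gets out. Covering that range is your priority.

1. Make FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, keeping the rest of the recipe constant. Use separate vessels in triplicate, retain FaSSIF as the fasted reference, and include your micronized tablets throughout.

2. Determine crystalline solubility, Cs, for every medium. Add enough drug to give at least about 2 × Cs, and convert each dissolved concentration, C, to S = C/Cs.

3. Follow finished tablets for about five hours at 75 rpm. Your present speed can conceal gelling and sluggish disintegration.

4. In a separate run, soak tablets in gastric medium before transferring them. A fed stomach can take five hours to empty, and one hour can be enough to start crystallization.

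5. Collect the undissolved material for diffraction. Amorphous residue points to delayed release, while drug peaks show crystallization.

6. Judge all four fed media together. If S lingers at about 1 or below at 5.0–5.5 while the micronized tablets are insensitive to pH, forecast that food may cut AUC and Cmax and make Tmax far later and more erratic. Crystals reinforce that forecast. Do not discard those curves as artifacts or expect the lower intestine to recover the dose. Supersaturation in all four media makes the risk smaller.

7. Put the micronized tablets into the crossover too. Draw blood through 48 hours, including points between 8 and 24, where a late peak could be missed. A lag well beyond the control's implicates the formulation.

Present the forecast without a percentage. The evidence behind it is narrow, and the pH explanation has not been verified inside the animals, so your crossover is the real check.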